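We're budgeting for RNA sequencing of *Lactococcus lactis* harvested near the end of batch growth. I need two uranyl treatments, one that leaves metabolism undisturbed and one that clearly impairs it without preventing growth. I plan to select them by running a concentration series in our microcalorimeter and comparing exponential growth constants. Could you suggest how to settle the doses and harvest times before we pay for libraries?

Choose the doses from the phase you will harvest. Uranyl suppresses the second heat-flow peak of one *L. lactis* strain while scarcely touching its early growth. If yours behaves likewise, growth constants could put inhibited cells into your "undisturbed" group.

First, run triplicate vehicle controls and candidate doses spanning your range, using a single inoculum and the sequencing medium. Continue until heat production has almost died away, and subtract uranyl blanks without cells.

Next, display heat flow against integrated heat, which follows biomass formation. Compare the starting slope and each subsequent peak's height and location with the vehicle curves. Inspect the time traces for delays as well.

Your undisturbed dose should match the control throughout, within replicate spread. Your impairing dose should clearly alter the phase being sampled, even if its starting slope is normal.

Finally, locate that phase on each treatment's curve and convert it to a harvest time using the time trace. Grow the sequencing cultures under matching conditions, and order libraries from those doses and times.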